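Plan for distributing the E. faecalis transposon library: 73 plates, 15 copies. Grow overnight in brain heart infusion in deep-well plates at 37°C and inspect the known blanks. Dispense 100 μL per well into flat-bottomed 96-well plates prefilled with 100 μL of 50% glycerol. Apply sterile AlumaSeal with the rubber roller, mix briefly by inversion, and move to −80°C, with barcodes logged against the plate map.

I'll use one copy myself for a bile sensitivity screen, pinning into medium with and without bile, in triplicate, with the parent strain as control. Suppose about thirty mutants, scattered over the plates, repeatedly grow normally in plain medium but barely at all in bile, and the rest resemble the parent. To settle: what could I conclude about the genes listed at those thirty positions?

I'll check the amounts first. Fifteen copies need 1.5 mL per culture, which fits a 2 mL deep well with little to spare. Each stock holds 200 μL at 25% glycerol, and there are 1,095 plates, so I would work in batches. Inversion mixes such narrow wells imperfectly, but E. faecalis is hardy. Starting from roughly a billion cells per mL, even 90% death leaves around ten thousand cells on a 0.2 μL pin. That pin adds only about 0.03% glycerol to 150 μL of medium, too little to matter. Uneven inocula are also unlikely to produce the same bile-specific failures repeatedly while plain growth stays normal.

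My larger concern is that inversion wets the foil, so a poor seal or later peeling could move cells between wells after the blanks were inspected. Just 10 nL carries several thousand cells. Could that put the phenotype at the wrong address? A sensitive mutant entering a normal well would leave the resistant resident free to grow in bile, so it would create no hit. In the other direction, a resistant contaminant at one in a thousand needs only ten doublings to catch up, roughly five to ten hours. Mixing would therefore hide sensitive mutants. A false hit would require almost complete replacement of the resident, which a stray droplet cannot achieve.

Finally, an insertion can affect downstream genes, or a clone can carry a second mutation. That may explain individual hits, particularly within operons, but is unlikely to explain away the set.

I would conclude that these thirty mutants really are bile-sensitive, and that the listed genes, or their operons, are strong candidates for bile tolerance functions under these conditions. I would restreak them, confirm the insertion sites and complement those I want to claim individually. I would not treat the list as exhaustive.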